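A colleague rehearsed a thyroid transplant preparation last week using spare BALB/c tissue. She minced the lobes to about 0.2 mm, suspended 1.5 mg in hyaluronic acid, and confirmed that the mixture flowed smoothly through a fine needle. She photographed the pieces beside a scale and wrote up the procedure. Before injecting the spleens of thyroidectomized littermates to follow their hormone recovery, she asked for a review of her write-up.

The dose and donors are suitable, but the pieces should be about three times wider. Smooth flow says nothing about engraftment, and thyroid cut this finely is likely to disappear from the spleen within four weeks. Its oxygen advantage is brief, since blood flow is restored in a couple of days. Meanwhile, each extra cut opens more follicles and severs more capillaries, which is the probable cause of failure.

She should make about three pieces per lobe, trim each to 0.7 mm, and load the same 1.5 mg in 75–100 µL of 0.75% hyaluronic acid. She should also change to a 20G needle. The pieces will look slightly too wide for it, but they yield as they enter. Going larger invites bleeding from the thin spleen, and if 0.7 mm already causes it, she can drop to 0.5 mm with 23G.

This size is a practical limit rather than a proven best, and reports from elsewhere are inconsistent. She should test it in a few recipients, examining colloid, epithelium, and serum hormones at week four.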